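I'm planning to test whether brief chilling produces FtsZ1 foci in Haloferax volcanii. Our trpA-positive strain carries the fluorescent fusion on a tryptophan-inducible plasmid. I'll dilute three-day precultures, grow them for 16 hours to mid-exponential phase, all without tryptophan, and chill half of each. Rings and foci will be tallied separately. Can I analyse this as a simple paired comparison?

Your baseline comes from a promoter that is nominally off, and residual expression can crowd such a baseline with positives. For this fusion, that happens in stationary phase, when most uninduced cells acquire several small spots. They are about ten times dimmer than induced foci, but would still count, and could conceal an increase.

However, those spots clear within about 12 hours of regrowth, and your cells will have had 16. The persistent kind comes with continuous induction, which you aren't using. Any faint rings already go in a separate tally.

So yes, go ahead. Calculate the fraction with foci in each half, and analyse the chilled-minus-untreated differences, taking each independent culture as one replicate.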